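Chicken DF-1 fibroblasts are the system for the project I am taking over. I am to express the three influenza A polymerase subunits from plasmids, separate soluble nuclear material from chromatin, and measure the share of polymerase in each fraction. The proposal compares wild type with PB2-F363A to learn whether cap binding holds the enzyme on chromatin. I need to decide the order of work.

I should test the mutant's association with RNA polymerase II (Pol II), along with its assembly, before fractionating anything. In human 293T cells there is an influenza A polymerase in which F363A makes normal trimers, loses most of its Pol II association and moves about four times as fast. I do not know that chicken cells behave this way, but it gives me good reason to look. A mutant released from Pol II could leave chromatin and mimic exactly the result the proposal predicts.

1. I will transfect DF-1 cells with PA, affinity-tagged PB1 and each PB2, and include a mock. I will start with a harvest at 42 h, borrowing the 293T timing.
2. I will purify through PB1 and blot for PB1, PB2 and serine-5-phosphorylated Pol II. The antibody must detect Pol II in chicken lysate, and wild type must bring down clearly more than the mock.
3. If PB2 or Pol II is low relative to PB1, I will change mutants. Normal PB2 will not excuse weak Pol II.
4. I will measure cap binding directly and run a minigenome reporter suited to chicken cells, always beside wild type. This matters especially if I turn to F404A. It retains Pol II in the 293T system, but another strain carrying it expresses a cap-dependent reporter at full strength.
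5. If needed, I will try H357A/E361A. In that other strain it assembles and replicates RNA without giving reporter expression, although whether it keeps Pol II remains an open question. It would start again at step 1.
6. With a suitable mutant, I will fractionate three independent transfections, confirm separation with histone H3 and a soluble marker, and calculate chromatin signal divided by chromatin plus soluble signal, using equal cell equivalents.

The pull-down goes first on my calendar, and F363A stays in the project only if it passes that and the functional tests.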